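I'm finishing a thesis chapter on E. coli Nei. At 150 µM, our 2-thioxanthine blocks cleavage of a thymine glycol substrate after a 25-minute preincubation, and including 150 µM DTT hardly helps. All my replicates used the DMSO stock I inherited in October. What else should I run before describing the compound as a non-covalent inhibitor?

Inhibition by stored 2-thioxanthine can come from a disulfide that forms in DMSO and oxidises the zinc finger. Equimolar DTT slows zinc loss only about twofold at most, so your result leaves this open.

First, look for disulfide by LC-MS and retest using fresh, DMSO-free compound. Next, repeat the inherited stock with 750 µM TCEP. Finally, track zinc release for an hour at 500 nm, using 5 µM Nei and 100 µM PAR indicator without EDTA, and compare rates across reductants. Release that parallels inactivation and stops with TCEP suggests oxidation, which non-reducing mass spectrometry can confirm.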